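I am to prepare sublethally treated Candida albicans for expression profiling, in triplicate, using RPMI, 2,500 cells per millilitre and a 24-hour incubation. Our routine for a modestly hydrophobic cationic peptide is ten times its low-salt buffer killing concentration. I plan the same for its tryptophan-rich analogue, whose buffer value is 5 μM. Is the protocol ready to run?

The multiplier belongs to one molecule, and I'm handing it to another with a different composition. A rule tuned on one class keeps answering as though it were still seeing that class. Vessel-tracing software trained on eye and chick membrane images can turn a thick skin vessel into many thin ones, possibly because it expects other widths.

My multiplier expects a heavy salt penalty. Tryptophan hints at salt tolerance, so I suspect 50 μM would stop growth and cost me all three replicates.

Not ready, then. Analogues can diverge sharply: the less hydrophobic kind may need thirty times its buffer value to inhibit dilute cultures, and the tryptophan-rich kind no increase whatever. That pattern may not be general, so I'll measure mine. I'll run twofold steps from 0.4 to 100 μM in my exact conditions, find where metabolism drops by 90%, and begin at a quarter to a half of that. If this puts me near 2 μM, under the buffer killing concentration, I'll accept it.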